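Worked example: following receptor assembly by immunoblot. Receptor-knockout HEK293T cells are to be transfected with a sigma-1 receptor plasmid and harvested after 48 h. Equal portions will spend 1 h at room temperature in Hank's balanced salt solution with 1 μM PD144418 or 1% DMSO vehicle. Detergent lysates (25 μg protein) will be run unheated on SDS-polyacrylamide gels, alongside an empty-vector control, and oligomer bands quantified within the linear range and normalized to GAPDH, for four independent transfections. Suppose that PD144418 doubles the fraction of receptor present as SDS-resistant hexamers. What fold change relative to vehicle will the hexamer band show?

The hexamer signal is proportional to the total amount of receptor multiplied by the fraction running as hexamer, and by the efficiency of recovery and detection. A doubled fraction gives a doubled band provided that the other terms stay the same.

The first question is whether the ligand changes total receptor, since binding can stabilise a protein. Both portions come from the same transfection and begin with the same pool, accumulated over 48 h. Treatment lasts only 1 h, at room temperature and without amino acids, so synthesis and degradation are both slow. Even assuming a fairly short half-life of 10 h at 37 °C, completely blocking degradation would add only about 7% in an hour, and less in these conditions. That would turn 2.0 into about 2.1, whereas mimicking the whole effect would require the pool to double.

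Overexpressed receptor might also exhaust the ligand. As a rough estimate, a million cells with ten million receptors each contain about 17 pmol, against 1,000 pmol of ligand in a millilitre. The concentration is also far above the nanomolar or lower dissociation constant, so occupancy should stay high.

Finally, large complexes can transfer and bind antibody differently from monomers. That would affect an estimate of the absolute hexamer fraction, but here hexamer is compared with hexamer on the same blot, so those efficiencies cancel. The samples are unheated, the species of interest is by definition SDS-resistant, and quantification is within the linear range. A one-hour treatment is also unlikely to shift GAPDH.

The GAPDH-normalised hexamer band should therefore be about twofold stronger with PD144418 than with vehicle, with a corresponding loss from the other receptor species and essentially unchanged total receptor.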